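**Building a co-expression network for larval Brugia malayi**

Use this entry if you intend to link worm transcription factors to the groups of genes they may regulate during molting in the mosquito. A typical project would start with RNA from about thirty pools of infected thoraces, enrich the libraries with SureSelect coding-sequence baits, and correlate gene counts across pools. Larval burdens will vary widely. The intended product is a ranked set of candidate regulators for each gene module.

1. **Make poly(A) selection before capture your default.** This choice matters most. Capturing directly from total RNA looks simpler, but abundant rRNA persists and you need some two to six times more sequencing for equivalent coding counts. Many transcription factors are weakly expressed, and a gene with mostly zero counts cannot be placed reliably in a network.

2. **Split the extracts before library preparation.** Any later Wolbachia capture will need total RNA, because selection discards bacterial messages.

3. **Pilot the pool with the lightest burden.** Laboratories differ in what they find, so sequence a total RNA capture of your own material at low depth before processing the rest.

4. **Align to mosquito and target genomes jointly, with multimappers retained.** Ribosomal loci are repeated and vanish from unique-only summaries. Remove genes that overlap rRNA from coding counts, as they would inflate the apparent yield.

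5. **Price the depth.** Reads required equal desired coding counts / (target-mapped fraction × coding fraction). Until the pilot is back, pencil in a coding fraction of 0.2 to 0.3 for total RNA and about 0.5 for selected RNA. Keep total RNA if its measured requirement is affordable across all pools.

6. **Compare a selected aliquot if rRNA is displacing coding reads.** Selection nearly abolishes the carry-through. Use 1,000 ng of RNA as input, then hybridize 200 ng of library at 65 °C for 24 hours. Adopt this route if it yields more. If both routes are poor, review target abundance, baits and annotation.

7. **Prepare every pool the same way.** Mixed preparations can create modules that merely reflect library method.

8. **Subsample the final reads before computing correlations.** Uneven detection can make unrelated genes seem to rise and fall together. Send pools that are still gaining genes back for more reads, and build the network once detection has leveled off.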